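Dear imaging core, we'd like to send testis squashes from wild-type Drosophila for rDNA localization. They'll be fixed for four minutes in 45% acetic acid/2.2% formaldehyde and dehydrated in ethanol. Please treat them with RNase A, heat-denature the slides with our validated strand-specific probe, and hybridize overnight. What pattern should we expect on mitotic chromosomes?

The usual concern is probe binding to abundant ribosomal RNA, but your RNase step addresses that. We also considered the strong chemical treatment before probing, since preparation can leave altered molecules that masquerade as the target. For that to matter here, the assay would have to rely on only selected strands being accessible. CO-FISH, which digests away BrdU-labelled strands, does rely on this. There, 45% acid can give BrdU-independent signal, probably through DNA breaks, and we would use 13% acid/4% formaldehyde.

Your slides will be heat-denatured, which deliberately opens the DNA of both sisters. This is ordinary DNA FISH, for which your fixative is well suited. Prepare them exactly as proposed, and expect signal on both sister chromatids at the X and Y rDNA loci.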